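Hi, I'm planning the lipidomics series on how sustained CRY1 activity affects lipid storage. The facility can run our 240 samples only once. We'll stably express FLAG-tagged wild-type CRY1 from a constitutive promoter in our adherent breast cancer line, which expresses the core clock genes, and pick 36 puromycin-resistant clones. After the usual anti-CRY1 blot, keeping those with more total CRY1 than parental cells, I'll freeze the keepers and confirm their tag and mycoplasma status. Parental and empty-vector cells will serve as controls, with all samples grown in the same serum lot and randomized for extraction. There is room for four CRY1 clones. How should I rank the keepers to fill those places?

We could simply take the four strongest bands, but that assumes that more total CRY1 means more sustained repression. The shared serum lot and randomized extraction address technical variation, and four independent clones give some protection against insertion effects. None of these establishes that CRY1 activity has changed.

Let's follow what an active transgene does. CRY1 inhibits CLOCK–BMAL1, which helps drive the endogenous CRY1 gene. Since our line expresses the core clock genes, that feedback may well operate. A clone making a moderate, steady amount of functional FLAG-CRY1 could suppress its own CRY1 and show roughly parental total protein, even though a fluctuating supply has been replaced by a constant one. Our blot would discard it. Conversely, a clone could pass because it naturally makes more endogenous CRY1, was harvested near its peak, or accumulates tagged protein that represses poorly. Confirming the tag shows that the protein is present, but does not distinguish these cases.

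Strong expression of active CRY1 could certainly exceed the parental level, so many keepers may be good. Still, the blot cannot tell us which, and the small FLAG tag may not separate the two forms clearly. With only one lipidomics run, we could end up with a null result from clones whose clock output was never suppressed, while having thrown away better ones.

We should therefore change the filter before ranking anything, and retain all FLAG-positive clones regardless of total CRY1. We can then measure direct CLOCK–BMAL1 targets, such as DBP, NR1D1 and PER2, by qPCR at several times across a day after synchronization, alongside parental and empty-vector cells at matched density. The four places should go to independent, normally growing clones with the most consistent repression across those times. Ranking by total CRY1 alone carries a real risk of spending the run on abundance without sustained activity.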